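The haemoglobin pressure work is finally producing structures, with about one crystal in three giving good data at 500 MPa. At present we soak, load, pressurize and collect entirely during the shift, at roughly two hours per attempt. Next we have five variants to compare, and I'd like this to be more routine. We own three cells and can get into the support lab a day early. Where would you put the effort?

I'd put the effort into loading before the shift, with several crystals per cell. At your present rate, five variants means about fifteen attempts, or thirty hours, much of it work that needs no beam.

Bring pre-indented, drilled gaskets, and use the support lab day to soak crystals and load all three cells. Aim for three separated, differently oriented crystals of one variant in each, small enough to clear the anvils as the gasket thins. That gives up to a 70% chance of a good crystal per loading, though less if your failures are mostly leaks or pressure overshoots.

Leave two cells just sealed overnight and take the third, holding your best understood variant, to 500 MPa. Recheck its ruby and shoot it first. If it diffracts well, try pressurizing ahead routinely. If storage hurts, load on the day, one cell ahead of the beam.

If your failures lose diffraction at a consistent pressure on the way up, the lattice may need time to follow a transition. In that case, try holding one cell overnight at about two-thirds of that pressure before climbing, and see whether it helps.

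During the shift, rotate the cells so that one is collecting, one is equilibrating and a second person is reloading the third. Reject poor crystals after a few frames, and get one good dataset per variant before repeating any.

Keep the soak, pressure ramp and hold time consistent for the final comparison, and collect an ambient reference for each variant in the same medium. Check spare crystals for methaemoglobin after an overnight soak, since oxidation could masquerade as a variant difference.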